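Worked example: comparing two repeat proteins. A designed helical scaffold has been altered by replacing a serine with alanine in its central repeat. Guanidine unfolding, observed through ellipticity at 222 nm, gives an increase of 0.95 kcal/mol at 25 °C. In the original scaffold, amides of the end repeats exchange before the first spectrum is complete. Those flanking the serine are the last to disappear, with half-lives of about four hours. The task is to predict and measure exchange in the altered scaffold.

Begin by placing the substitution on the parent's protection map. A two-state CD fit can overstate a global gain when a modification strengthens a helix that unfolds independently of the core. This scaffold does have labile ends, but the substitution lies in the last structure to open. The standard prediction is therefore appropriate, and the CD value needs no discount.

First, convert the energy into a rate ratio. With RT = 0.593 kcal/mol, exp(0.95/0.593) is about five. The expected core half-life of the altered scaffold is thus about 20 hours.

Second, prepare both proteins at the same concentration, temperature, pD and ionic strength, as close as possible to the titration conditions. Check for self-association, which can contribute protection of its own.

Third, transfer each protein into D2O and record serial two-dimensional spectra from roughly a quarter of its expected half-life to three half-lives. This means 1 to 12 hours for the original and 5 to 60 hours for the variant. Take an initial spectrum of each promptly to establish the starting intensities.

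Fourth, fit each resolved peak to an exponential decay and calculate its protection factor, PF = k_intrinsic/k_observed. Use intrinsic rates appropriate to each protein, because replacing serine alters the chemical exchange rate at that residue and the next.

Fifth, confirm the EX2 regime, in which the structure recloses much faster than an exposed amide exchanges. After a modest pD change that leaves stability intact, observed rates should follow intrinsic rates.

Finally, calculate ΔΔG = RT ln(PF_variant/PF_parent) for the most protected central amides and average the values. Tabulate less protected sites separately, since they can exchange through local openings. Expect agreement with CD within the combined errors. If the values differ, review the solution conditions and titration baselines first.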